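Watch white cells ignore beads coated with malaria surface protein, and you might decide that your antibody dose is useless. Yet a dose too low for beads can drive strong engulfment of live parasites. Their crowded natural coat possibly gathers antibody better, though handling may contribute. The general point is that a target displayed outside its natural setting can make a working molecule look ineffective.

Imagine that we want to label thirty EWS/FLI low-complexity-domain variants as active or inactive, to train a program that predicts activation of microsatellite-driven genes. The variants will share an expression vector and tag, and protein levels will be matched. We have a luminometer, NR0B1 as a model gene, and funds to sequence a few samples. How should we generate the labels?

We need a convenient substitute for real genes, and the barer it is, the more supporting contacts it may lack. An isolated microsatellite would be our bead. It could label working variants inactive, and the program would learn those errors. Even a variant's standing relative to wild type can change with the reporter.

An EWS mutant can give almost nothing on the isolated repeat and wild-type activity on the native promoter, perhaps with assistance from its neighbours there. We don't know how many variants behave this way, so measure all thirty on both the repeat and about 1.6 kb of NR0B1 promoter. Set background with an EWS-domain deletion, and don't average the reporters. Use three labels: active on both, context-dependent, and inactive on both. Spend the sequencing money on depletion and rescue in Ewing cells for each class, beside wild type, because a variant that looks normal on the promoter may restore only part of the endogenous programme.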